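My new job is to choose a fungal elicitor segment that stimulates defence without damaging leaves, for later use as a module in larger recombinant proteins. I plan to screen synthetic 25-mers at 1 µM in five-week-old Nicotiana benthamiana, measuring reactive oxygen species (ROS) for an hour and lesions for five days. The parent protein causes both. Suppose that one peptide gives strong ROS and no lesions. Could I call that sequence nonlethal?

I would be testing a sequence in one physical form and making a claim about it in another. An activity missing from a loose fragment can return once it is part of something bigger, probably because attachment protects it or steadies its shape. It would be easy to overlook that here, because the negative is the result I want.

Strong ROS without lesions is just what some free fungal elicitor peptides give, even though their segments kill at 1 µM as fusions. The evidence is limited to one family, but our module is destined to be attached to other proteins. I could select it as harmless and have it damage leaves in the finished construct.

So I could say only that this free peptide causes no visible death at this dose. I will screen ROS with peptides, then assess death with each candidate's exact sequence fused to His-tagged maltose-binding protein (MBP). I will dose well above the parent's half-maximal concentration, alongside the free peptide, identically purified MBP and the full-length fusion. A candidate goes forward only if its insert is intact by mass and its fusion resembles MBP through day five in three independent experiments, on leaves where the full-length fusion kills.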